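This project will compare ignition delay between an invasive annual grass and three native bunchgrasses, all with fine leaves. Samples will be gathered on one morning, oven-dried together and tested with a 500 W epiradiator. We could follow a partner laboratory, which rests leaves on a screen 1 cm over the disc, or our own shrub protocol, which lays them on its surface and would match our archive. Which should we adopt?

Review: Earlier curing in the annual could confound moisture with species, but oven-drying removes the moisture difference.

My concern is with transferring a test from slow material to fast material. An intensity that spreads sluggish samples across a useful range can push responsive ones below the shortest time that can be measured, where they all tie.

Grass blades heat much faster than stout shrub leaves. Under the shrub protocol, invader and natives could all flame on landing, and a more ignitable invader would pass as ordinary. Matching the archive would not compensate for that.

Adopt the partner's arrangement, since fine grass can ignite instantly on a 500 W disc and needs milder heating. Specify 2-mm mesh at about 1 cm, a measured 370–400 °C, and 0.2 g of 2-cm segments. Anticipate delays near 1–4 s, but confirm locally that all four species flame, and do so well after placement, before fixing the height.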